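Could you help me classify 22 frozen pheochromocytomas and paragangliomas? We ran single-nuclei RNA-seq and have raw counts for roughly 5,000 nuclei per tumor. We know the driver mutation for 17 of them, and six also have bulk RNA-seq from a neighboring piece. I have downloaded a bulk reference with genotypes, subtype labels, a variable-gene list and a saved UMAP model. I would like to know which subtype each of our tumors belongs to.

Base your calls on neoplastic nuclei alone. Summing everything seems closer to bulk, but tissue pieces, nuclear recovery and RNA content differ, and normal cells can drag a tumor toward the wrong subtype.

First, identify neoplastic nuclei by markers and inferred copy-number changes. Exclude stromal, immune, adrenal cortical and diploid sustentacular cells. Sum the remaining raw counts per tumor, without integrating by patient. Record the neoplastic fraction and make an all-nuclei sum for comparison.

Next, quantile-normalize each set to the reference's log-scale distribution. Fit reference genes against batch and genotype, giving no weight to ungenotyped or normal-dominated samples. Across your 17 genotyped tumors, average observed minus expected expression for each gene, and subtract that offset from all 22.

Take the reference's variable genes, imputing missing ones from the mean of about 15 bulk neighbors by cosine distance. Center as the reference was centered, project into the saved UMAP, and read off neighboring labels.

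Favor the neoplastic call in disagreements. Other labs have had mixed results, so check which version lands nearer your six bulk partners.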